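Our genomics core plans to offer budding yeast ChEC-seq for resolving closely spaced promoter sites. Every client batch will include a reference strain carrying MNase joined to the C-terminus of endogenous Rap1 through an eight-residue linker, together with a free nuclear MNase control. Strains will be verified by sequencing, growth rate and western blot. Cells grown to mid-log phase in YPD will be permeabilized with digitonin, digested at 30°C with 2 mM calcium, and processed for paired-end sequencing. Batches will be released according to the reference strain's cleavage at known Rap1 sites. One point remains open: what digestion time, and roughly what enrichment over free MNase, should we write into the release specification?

My starting guess is about 30 seconds, since tethered MNase cuts nearby DNA quickly once calcium arrives and longer digestion spreads into surrounding accessible DNA. Before attaching a threshold, though, I need to know that this reference can report the quality we are selling.

Tagging an essential protein could impair it, but sequencing, normal growth and an intact western band largely settle that. Rap1 sites lie in open promoters that any nuclease favors, but the free MNase control addresses this, provided I compare similar extents of digestion.

None of those checks tells me whether the nuclease reaches the DNA beside the motif. Rap1 binds through a central domain, with more than 200 residues between that domain and the C-terminus. Eight linker residues add only about 3 nm fully extended, and the commonly used linker is, as I recall, around 33 residues. The enzyme could be held away from the adjacent DNA, leaving a healthy strain with little specific cleavage. Conversely, flexibility within Rap1 could give it ample reach but scatter the cuts. I cannot choose between these from the sequence, so I cannot borrow an enrichment from another construct or assume that a short linker gives sharp resolution.

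That matters for release. With weak local cleavage, a guessed fivefold threshold could reject every good batch. Extending digestion until signal appeared could instead pass batches on broad promoter cutting, even though neighboring sites had merged. Fold enrichment also depends on the scoring window and free MNase expression.

The risk of a misleading specification is high enough that I would write in no enrichment figure yet. I would first run one qualification time course, at roughly 0, 10, 30, 60 and 150 seconds in three independent cultures, comparing this fusion, a longer-linker version and free MNase. I would adopt the construct and earliest time that reproducibly give motif-flanking cuts and separate known neighboring sites, then set the threshold below the replicate range measured there. Until then, 30 seconds is only a provisional setting.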